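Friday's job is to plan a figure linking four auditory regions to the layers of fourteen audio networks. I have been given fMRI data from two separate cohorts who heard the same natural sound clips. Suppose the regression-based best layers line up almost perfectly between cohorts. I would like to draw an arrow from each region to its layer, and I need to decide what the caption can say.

What would matching cohorts actually show? They would show that sampling noise is small. But in time-averaged auditory fMRI, representational similarity analysis (RSA) also gives closely replicating group assignments, and those agree only weakly with regression's. A third cohort wouldn't help with that.

So I need RSA choices too. In each person, I'll z-score voxels and units, compute one minus the Pearson correlation for all clip pairs, and select the layer whose dissimilarities have the top Spearman correlation with the region's. I'll scale both metrics' choices from 0 to 1 and average within cohorts.

Then I want three correlations over my 56 network-region pairs: cohort against cohort for regression, the same for RSA, and regression against RSA. If the third is well below the others, my arrows depend on the method.

I'll also test regional differences under each metric, paired within network. Perhaps only "non-primary deeper than primary" will survive. The figure gets one panel per metric, and the caption will assert just the ordering visible in both.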